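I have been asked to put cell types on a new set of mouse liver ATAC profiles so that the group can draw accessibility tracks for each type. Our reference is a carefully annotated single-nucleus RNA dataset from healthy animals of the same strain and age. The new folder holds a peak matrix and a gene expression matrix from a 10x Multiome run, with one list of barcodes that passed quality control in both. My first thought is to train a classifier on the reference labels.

Is there a reason to keep the labels out of training? There would be if I had to carry them to unpaired ATAC cells through a joint embedding. An RNA classification loss usually fails to help there and can hurt, notably in GLUE, perhaps because it arranges the space around distinctions that chromatin does not follow. For that job I would integrate without labels and take a neighbor vote afterward.

But these two matrices share their barcodes. Every accessibility profile has a usable transcriptome from the very same nucleus. My prediction runs from RNA to RNA, and there is no learned alignment between modalities for a label loss to disturb.

So the ordinary classifier is fine. I will normalize both expression matrices in the same way, fit multinomial logistic regression on shared variable genes in the reference, and check it on a held-out animal. Then I will predict types for the new nuclei, confirm their marker expression, copy the labels to the peak matrix by barcode, and pool fragments by type for the tracks.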